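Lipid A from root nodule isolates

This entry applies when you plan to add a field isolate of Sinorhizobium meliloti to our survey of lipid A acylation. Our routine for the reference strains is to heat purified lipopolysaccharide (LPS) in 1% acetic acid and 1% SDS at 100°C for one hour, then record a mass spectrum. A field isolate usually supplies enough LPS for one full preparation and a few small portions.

1. Give a small portion the routine treatment beside reference LPS. In Burkholderia pseudomallei, conditions that cleave several strains fail on another, and rhizobia might vary too.
2. Silver-stain an SDS-PAGE gel of equal treated and untreated loads. Cleavage removes the O-antigen ladder, or the intact band of rough LPS.
3. If intact LPS remains, double acid and SDS to 2% each, then 4% if needed. Heat each at 100°C for about four hours, taking hourly gel samples to find the earliest clearance. Titrate each resistant isolate, since even close relatives could need different conditions if core sugars are responsible.
4. After escalating, hydrolyze an independent preparation in 1 M acetic acid at 100°C for 1.5 to 4 hours. Compare spectra to see whether the profile depends on the method.
5. Treat reference LPS under routine and stronger conditions, since both methods could cause the same damage. Look for lost phosphate (80 Da), aminoarabinose (131 Da) or acyl chains.
6. Process the main sample by the routine if it cleared the gel, and otherwise by the mildest treatment that did.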